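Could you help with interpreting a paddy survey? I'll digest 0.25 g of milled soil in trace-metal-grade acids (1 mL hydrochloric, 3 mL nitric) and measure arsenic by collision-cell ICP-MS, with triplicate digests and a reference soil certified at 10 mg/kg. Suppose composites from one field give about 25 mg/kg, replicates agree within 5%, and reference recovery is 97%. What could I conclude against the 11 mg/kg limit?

I'll follow the arsenic from the soil to the detector. In paddy soil it sits mostly on iron oxides, with some in sulfides and organic matter. Hot nitric and hydrochloric acids release those pools, and the oxidising mixture converts inorganic arsenic to nonvolatile arsenate, so little should escape as the trichloride. Some may stay in undissolved silicates or be lost in transfer, but 97% recovery suggests that losses are small. They would also make my result too low, which would only strengthen an exceedance.

At the instrument, I have to ask what else appears at mass 75. The hydrochloric acid supplies chloride for argon chloride ions, but the collision cell suppresses these, and the reference soil receives the same acids. To bring 25 down to 11, I would need a false contribution of 14 mg/kg, which could hardly hide in a reference reading 9.7. Doubly charged neodymium and samarium also appear at that mass, survive helium collisions and vary between soils. At ordinary soil abundances, though, I would roughly estimate their contribution at under 1 mg/kg, so it would take exceptional rare-earth enrichment to matter.

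Finally, I consider whether 0.25 g represents the material collected. Milling and agreement within 5% make a stray arsenic-rich grain an unlikely explanation. Compositing does smooth out spatial differences, so the number describes the average over the sampled area and depth.

I would conclude that this field's sampled soil contains about 25 mg/kg of acid-extractable arsenic, roughly 2.3 times the 11 mg/kg limit on the usual dry-weight basis. The exceedance is far larger than any plausible analytical error, and correcting for recovery would change little. It does not establish the arsenic's source or its concentration in the rice, so I would test the grain next if food safety is the concern.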